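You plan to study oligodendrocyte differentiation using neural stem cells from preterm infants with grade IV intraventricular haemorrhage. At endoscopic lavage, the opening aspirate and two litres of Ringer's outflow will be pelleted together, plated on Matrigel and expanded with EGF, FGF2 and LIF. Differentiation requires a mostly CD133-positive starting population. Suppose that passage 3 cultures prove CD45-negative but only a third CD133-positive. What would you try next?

Model answer: Overgrowth by white blood cells is the obvious fear with such bloody material, but the absence of CD45 argues against it.

The more telling point is that fluid which was already in a cavity has been combined with fluid used to rinse it. Where cells collect in standing liquid, the first withdrawal can carry away many of them, leaving the rinses with a different mixture. Adding those rinses may then reduce the share of the wanted cells.

Here, cells shed from the ruptured germinal zone probably gather in the cerebrospinal fluid (CSF), although that explanation is untested. The limited evidence does show that lavage gives poorer cultures, even after expansion. Pooling has therefore probably understated what these donors can provide, and you could waste months adjusting growth factors.

I would change the starting material, growing the cells from the first undiluted CSF alone. Ask the surgeon to fill a 50 mL syringe from the outflow channel, with minimal suction, before any Ringer's enters. Spin it at 370 × g for 10 minutes and plate as before, keeping any lavage in separate flasks. At passage 3, expect roughly 60% CD133-positive cells from the first draw, against about a quarter from lavage, with wide variation between donors. If differentiation needs greater purity still, magnetically sort the expanded first-draw culture for CD133.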